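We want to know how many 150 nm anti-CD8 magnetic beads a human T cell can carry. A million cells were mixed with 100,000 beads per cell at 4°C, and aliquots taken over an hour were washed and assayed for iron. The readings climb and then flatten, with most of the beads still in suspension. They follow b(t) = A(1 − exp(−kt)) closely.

Calling A the capacity could understate it two- to threefold. Suppose each cell has room for C beads and is offered N, of which only a fraction f bind well. Neglecting detachment, binding needs both usable beads and space:

db/dt = κ(fN − b)(C − b).

The curve flattens at the smaller of fN and C. With small f, it can stop on a half-empty cell while 95% of beads remain free. Waiting cannot raise fN, but n fresh portions lift the limit to the smaller of nfN and C.

So incubate for 30 minutes at 4°C, pellet at 300 × g for 10 minutes, discard the supernatant, and resuspend with the same dose of fresh beads. Take parallel tubes through one to five rounds, wash twice, and assay. Include antigen-negative cells to track nonspecific uptake. Report the level where loading stops rising, often around round three.

The reactive minority is a plausible assumption that has not been measured directly. Check whether replacement itself matters with one incubation matched for total dose and time.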